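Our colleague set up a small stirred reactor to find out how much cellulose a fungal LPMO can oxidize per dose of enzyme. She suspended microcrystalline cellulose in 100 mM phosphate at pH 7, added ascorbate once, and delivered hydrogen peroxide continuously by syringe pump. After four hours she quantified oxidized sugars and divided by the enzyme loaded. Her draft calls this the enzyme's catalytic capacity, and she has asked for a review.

The usual approach treats final yield as a property of the enzyme, but that number blends copper reduction, cleavage speed and survival in one particular buffer. For some LPMOs, phosphate makes reduction about ten times slower and accelerates inactivation. A pump can hide this initially, because product formation simply follows the feed while the enzyme keeps up.

The most important repair is to follow whole reactions in more than one buffer.

1. Prepare phosphate, MOPS and Bis-Tris at the same pH and temperature.
2. Screen 0–500 mM phosphate in MOPS with 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, reading initial slopes at 469 nm. Inhibition here does not prove slower cellulose cleavage.
3. With the pump off, give cellulose reactions 100 µM ascorbate and 50–100 µM H₂O₂ in each buffer. Follow them with a peroxide electrode, diluting enzyme until the initial slope is resolved. Record initial rate and total turnover separately.
4. If consumption stops with peroxide remaining, add fresh enzyme. A restart indicates inactivation. Repeat this comparison under the feed, watching for peroxide accumulation and checking that ascorbate remains.
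5. Vary ascorbate over 25–800 µM and, separately, cellulose loading. A buffer difference that grows as either drops points to limiting reduction. Treat yields at high ascorbate cautiously, since copper from damaged enzyme can generate extra peroxide.
6. If anaerobic stopped-flow fluorescence is available, plot the observed reduction rate constant against ascorbate concentration. The slope is k_red. Reduction is not limiting when k_red × [ascorbate] far exceeds v/n, with v the turnover per enzyme and n the cleavages per reduction, typically about twenty. Poorly accessible cellulose can lower n by letting peroxide reoxidize the copper.

The evidence is limited to two enzymes at one pH, and the dependence in step 5 is inferred for phosphate. Her enzyme may be unaffected, so she should report each buffer's measurements without a correction factor.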